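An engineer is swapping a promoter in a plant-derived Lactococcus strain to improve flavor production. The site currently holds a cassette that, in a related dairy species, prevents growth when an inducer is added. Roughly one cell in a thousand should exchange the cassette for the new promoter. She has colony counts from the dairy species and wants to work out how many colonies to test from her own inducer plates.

Among N cells, fN are edited and about N/R escape unedited, where R is uninduced divided by induced CFU/mL. The correct fraction is therefore p = f/(f + 1/R), and a 95% chance requires ln(0.05)/ln(1 − p) picks. At f = 0.001, that means five when R is 1,000, but about 3,000 without selection.

R cannot be borrowed from the dairy species. In oral streptococci, variants that match in one host can span this whole range in another through one repressor residue. Lactococcus needs its own measurement, so she should sequence several variants, measure R for each in her strain at this site, and discard any near one.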